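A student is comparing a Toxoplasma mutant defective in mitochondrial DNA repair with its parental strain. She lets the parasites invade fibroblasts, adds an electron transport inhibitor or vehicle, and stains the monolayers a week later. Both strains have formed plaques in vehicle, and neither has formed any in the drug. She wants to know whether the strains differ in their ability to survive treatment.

Question 1. Has she shown that the drug kills both strains?

She has not. Tolerant parasites can grow too slowly to make plaques in a week, so dead and living populations can both score zero. Clusters of healthy vacuoles, seen at high magnification on spare plates at days 5 and 7, would indicate survivors.

Question 2. What should she change when she repeats the assay?

She should lengthen the incubation, since shortening the exposure would measure recovery after washout. She should add drug after 4–5 hours of invasion, leave it on, and fix the undisturbed treated plates together at about day 12. Separate vehicle plates are fixed at days 5–7, before plaques merge. Percent survival for each strain is 100 × treated plaques / vehicle plaques, reported with both times.

Question 3. What would late plaques establish?

They would suggest tolerance if a treated set fixed at day 5 had none. They cannot distinguish slow replication from quiescence followed by regrowth as the drug decays. Day 12 derives from one lineage, so her spare plates should guide the endpoint.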